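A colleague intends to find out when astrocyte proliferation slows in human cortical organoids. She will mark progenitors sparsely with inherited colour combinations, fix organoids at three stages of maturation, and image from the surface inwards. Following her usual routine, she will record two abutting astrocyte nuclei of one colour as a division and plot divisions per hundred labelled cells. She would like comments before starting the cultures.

The labelling is suitable for finding relatives, but the plan assumes that abutting relatives are newly born. That assumption fails for embryonically labelled protoplasmic astrocytes in mouse cortex, where such doublets hold steady at around a fifth of labelled cells from postnatal day 4 to 21 as proliferation decreases. Whether organoids behave similarly is an open question, and if they do she could miss the slowdown.

I recommend supplying EdU throughout the 48 hours preceding each fixation, since a brief pulse would overlook divisions. Dividing progenitors in the same organoid should serve to confirm labelling, including at depth. She should define doublets by a stated distance, such as mean nuclear size, then score EdU in doublets and solitary astrocytes at every stage and depth. The comparison can validate the count, though it cannot distinguish stalled sisters from cells with two nuclei.

She may keep her routine as an approximate index under the tested conditions if doublets are mostly positive, well above solitary cells, and vary in step with total labelling. If not, she should plot EdU or Ki67 fractions and describe doublet spacing separately.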